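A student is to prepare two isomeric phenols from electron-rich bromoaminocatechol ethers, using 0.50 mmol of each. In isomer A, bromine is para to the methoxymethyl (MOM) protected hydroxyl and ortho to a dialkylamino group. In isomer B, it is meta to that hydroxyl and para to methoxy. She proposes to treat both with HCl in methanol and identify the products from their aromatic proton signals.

Question 1. Will one procedure serve for both isomers?

No. B gives a nearly quantitative yield with HCl and a basic workup. A gives a mixture in which some bromine has been replaced by hydrogen and some by chlorine. The position of the bromine probably accounts for the contrast.

Question 2. Would her identification be reliable for A?

No, because the chloride and bromide have identical aromatic splitting patterns. Liquid chromatography–mass spectrometry distinguishes them. Counting from the deprotected product's bromine-79 ion, the chloride lies 44 units lower with a 3:1 isotope pair, and the debrominated phenol lies 78 lower without the bromine pair. MOM removal also subtracts 44, so she must not count from the starting material.

Question 3. What should she run?

She should keep HCl for B and use HBr for A. She dissolves A in about 5 mL of methanol, cools it to −60 °C, and slowly adds 2.0 mmol of acetyl bromide. After 30 minutes cold and 12 hours at room temperature, she evaporates the solution and bases her yield on the salt composition found by elemental analysis.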